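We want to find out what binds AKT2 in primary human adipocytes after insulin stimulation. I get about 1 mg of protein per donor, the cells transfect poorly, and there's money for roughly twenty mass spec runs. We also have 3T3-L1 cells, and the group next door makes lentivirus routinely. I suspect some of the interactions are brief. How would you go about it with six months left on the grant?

I'd discover candidates by TurboID proximity labelling in 3T3-L1 adipocytes, then confirm them in human cells. Labelling records brief encounters, and your donor material goes further in validation.

1. In months one and two, have your neighbours make inducible lentiviral AKT2-TurboID and a cytosolic TurboID control. Transduce preadipocytes, select and differentiate. Aim for near-endogenous expression and check that insulin triggers phosphorylation of the fusion. Start banking donor samples now.
2. In month three, serum starve for three hours, then label with 500 µM biotin for 10 to 15 minutes, with or without 100 nM insulin. Remove the fat layer before streptavidin capture, and titrate the beads, since adipocytes are rich in biotinylated carboxylases.
3. In month four, run both constructs and both conditions in quadruplicate. That takes sixteen runs, leaving four for pilots and repeats.
4. Spend the last two months testing about five hits in three or more donors. Labelling only shows proximity, so use endogenous co-IP after crosslinking with 1 mM DSP, adding proximity ligation where material is short. An antibody that looks AKT2-specific on Westerns may still capture native AKT1 and its partners, so first probe input, IgG and IP lanes from 3T3-L1 cells for AKT1. If it comes down, repeat in AKT2-knockout lysate, where recovery means cross-reaction, or try another antibody.

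If the fusion isn't working by week eight, switch to crosslinked endogenous AKT2 IP-MS in 3T3-L1 adipocytes, with IgG controls and the same antibody check.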